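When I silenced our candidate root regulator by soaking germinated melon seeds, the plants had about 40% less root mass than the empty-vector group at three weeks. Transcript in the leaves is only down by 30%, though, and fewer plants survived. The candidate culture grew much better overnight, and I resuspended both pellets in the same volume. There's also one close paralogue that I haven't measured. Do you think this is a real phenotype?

I wouldn't trust it yet, because the candidate plants probably got more Agrobacterium, which could explain both the small roots and the deaths. In a day-long soak, excess bacteria can also silence far fewer plants, which might explain your weak knockdown.

1. Dose is likeliest. Repeat with both cultures harvested at similar density and adjusted to the same OD600, starting at 0.4, with about 20 seeds each. Melon's optimum is uncertain, so add 0.2 and 0.6 if seed allows. Include buffer-only plants and ideally a neutral insert.
2. It could be real, since leaves say little about root knockdown. Measure transcript in roots and see whether it tracks root mass plant by plant.
3. The paralogue could be co-silenced. Check your fragment for shared stretches of about 21 bases, and include it in the qPCR, using any saved roots now.

If the effect vanishes at matched OD, it was dose. I'd believe it if it persists with a second, non-overlapping, gene-specific fragment.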